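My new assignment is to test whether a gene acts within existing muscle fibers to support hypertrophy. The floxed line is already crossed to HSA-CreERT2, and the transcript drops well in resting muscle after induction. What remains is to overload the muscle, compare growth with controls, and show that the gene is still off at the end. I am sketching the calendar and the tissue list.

An overloaded muscle contains differentiating satellite cell progeny, and they use the skeletal actin promoter too. So I can count on fiber specificity only while satellite cells are at rest. Booster doses to keep the gene off could also remove it from those progeny, probably before they join a fiber. If they then fused poorly, I could lose much of the growth and mistake that for a fiber defect.

That settles my calendar: tamoxifen daily on days −18 through −14, surgery on day 0, and no drug afterward. The two-week gap is only a precaution.

Proof of deletion must come from unoperated muscle, because some expression should return under load. I'll locate it by in situ hybridization and estimate the unrecombined share of myonuclei as 1 − e × N0/N1, with e the starting recombination efficiency and N0 and N1 the nuclei per fiber in sham and overloaded muscle. Strong re-expression would prevent me from calling the gene dispensable.

This concern rests on little evidence, and reports conflict. I'll sort myogenic cells, keeping the differentiating ones, between days 3 and 7, and extend the gap if they show tamoxifen-dependent recombination.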